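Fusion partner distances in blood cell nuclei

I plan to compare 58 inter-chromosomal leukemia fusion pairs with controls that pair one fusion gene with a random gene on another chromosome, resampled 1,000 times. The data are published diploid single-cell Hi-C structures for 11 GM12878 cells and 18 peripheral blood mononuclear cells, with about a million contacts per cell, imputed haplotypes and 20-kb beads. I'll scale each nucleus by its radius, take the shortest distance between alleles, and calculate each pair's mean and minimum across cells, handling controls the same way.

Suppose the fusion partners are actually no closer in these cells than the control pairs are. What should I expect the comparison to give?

I want to know whether anything would shorten the fusion distances without also shortening the control distances. My first thought is the modelling. Contacts between chromosomes are sparse, haplotypes are imputed, and distances are inferred, so an individual pair could be misplaced in an individual cell. But both sets of pairs come from the same 29 structures, and each control retains one fusion gene, so errors in nuclear shape, scaling and that gene's placement are largely shared. To manufacture proximity, the reconstruction would have to pull the real partners inward or together more than it does random genes, consistently across cells. With about a million contacts per cell constraining whole chromosomes, I expect mostly noise and only a small bias of that kind.

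Then I wonder about taking minima. The shortest of four allele distances is smaller than a typical distance, and the minimum over 29 cells is smaller again, so some partners will look strikingly close. Yet the controls get the same number of chances, so this cancels, provided I compare the 58 real pairs with resampled sets of 58 using the same summary.

The remaining difference is that real partners might be more central or in more gene-dense regions than random genes. That could shorten their distances without any specific pairing, and would matter when interpreting a positive result. However, it would be real proximity relative to these controls, which the supposition excludes.

I therefore expect no systematic difference. The fusion-to-control ratio should be near 1 for both the mean and the minimum, with the observed values usually inside the central 95% of the 1,000 resamples. The minima will be much smaller and proportionally noisier than the means in both groups, and a few individual pairs may look significant by chance.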